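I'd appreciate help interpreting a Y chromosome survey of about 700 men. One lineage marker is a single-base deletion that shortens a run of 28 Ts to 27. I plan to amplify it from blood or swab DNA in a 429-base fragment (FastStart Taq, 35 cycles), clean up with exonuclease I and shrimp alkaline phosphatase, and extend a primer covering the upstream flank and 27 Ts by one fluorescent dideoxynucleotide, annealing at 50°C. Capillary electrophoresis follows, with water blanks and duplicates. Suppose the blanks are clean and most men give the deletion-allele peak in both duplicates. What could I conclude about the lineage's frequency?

The obvious reading is that most of your men carry the deletion, so the lineage is common. Clean blanks argue against reagent contamination, and matching duplicates show that the signal is reproducible.

The difficulty is whether a man with 28 Ts would give that peak too. Taq slips readily in mononucleotide runs, mostly losing repeat units. With a run this long and 35 cycles, his product will be a ladder of lengths, in which the 27-T species may rival or exceed the true one. Your primer will correctly read those shortened copies as deletions. It can also misalign at 50°C, looping out a base of the template or primer so that its end sits at the boundary of the run and adds the deletion-specific nucleotide. The upstream flank does not prevent such bulges.

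These are major products at this repeat length, and the difference you want to detect is exactly one slippage step. They will recur in both duplicates, while water blanks have no template on which to slip. Ancestral men will therefore tend to show the deletion peak, often alongside the ancestral one.

Run men of independently established haplogroup to see the extent of this, and type the survey with a single-base substitution marking the same branch. As it stands, the simple reading fails: you could get this result even if the lineage were rare or absent, so it gives no usable frequency.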